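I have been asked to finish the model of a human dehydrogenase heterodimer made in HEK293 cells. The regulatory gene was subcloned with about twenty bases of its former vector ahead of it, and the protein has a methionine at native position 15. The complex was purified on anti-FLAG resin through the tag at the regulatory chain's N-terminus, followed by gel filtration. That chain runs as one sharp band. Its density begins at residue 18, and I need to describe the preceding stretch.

Could those residues be missing altogether? I would worry about that with an untagged chain recovered through its partner, because leftover upstream bases may promote a later start and the shorter product still assembles. Here, though, the resin selected this chain by its own N-terminal tag. Anything starting at methionine 15 would have no tag and would wash through, and the single band gives no hint of later clipping. I need no recloning or deletion control. I will model from residue 18 and describe the preceding stretch as unresolved and probably mobile.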